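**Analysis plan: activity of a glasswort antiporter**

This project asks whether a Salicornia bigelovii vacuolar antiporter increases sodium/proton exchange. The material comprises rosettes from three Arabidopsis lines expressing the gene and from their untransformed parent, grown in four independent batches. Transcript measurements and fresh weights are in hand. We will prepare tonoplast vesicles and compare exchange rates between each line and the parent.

The usual preparation collects tonoplast above 22% (w/w) sucrose, and its weakness is that denser vesicles are lost. This matters in Salicornia bigelovii shoots, where tonoplast lies at an estimated 1.11–1.13 g/mL, or about 26–31% sucrose. Such tissue needs a continuous gradient with markers, followed by steps that enclose the measured peak. Here, however, only the gene comes from Salicornia. The membranes come from Arabidopsis, where the light cut is validated, so we will use it.

1. We will homogenize all lines in the same cold buffer, processing each batch alongside its parent control and holding EDTA and magnesium constant.
2. We will clear the homogenates at 10,000 × g for 15 minutes, then pellet microsomes at 100,000 × g for one hour.
3. Resuspended microsomes will be layered over 22% sucrose and centrifuged at 100,000 × g for two hours at 4°C.
4. The band on the cushion will be diluted, pelleted and resuspended for assay. Carbonate and urea will be excluded because they open vesicles and inactivate pumps.
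5. For routine quality control, we will record protein, bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll in both the microsomes and the collected band.
6. Preparations will qualify for analysis if they show ATP-driven fluorescence quenching that bafilomycin prevents and ammonium reverses.
7. After establishing comparable pH gradients, we will add sodium and measure initial fluorescence recovery, subtract the sodium-free leak rate, and divide by protein mass.
8. Technical replicates will be averaged within each preparation. We will fit a linear model with plant line and growth batch as factors, and report each line's difference from the parent with Dunnett-adjusted 95% confidence intervals.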